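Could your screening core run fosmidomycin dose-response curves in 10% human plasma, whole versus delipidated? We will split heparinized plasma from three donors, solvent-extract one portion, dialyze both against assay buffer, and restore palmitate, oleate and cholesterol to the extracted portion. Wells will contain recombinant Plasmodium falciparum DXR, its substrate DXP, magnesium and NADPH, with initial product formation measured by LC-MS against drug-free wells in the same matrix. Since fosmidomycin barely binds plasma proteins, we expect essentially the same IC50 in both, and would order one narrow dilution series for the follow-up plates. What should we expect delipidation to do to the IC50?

Fosmidomycin is small, very polar and charged, so removing lipid should hardly change its free concentration. Any shift would more plausibly come from what the plasma does to the enzyme or reagents during the assay, and whether extraction changes that.

Plasma retains its own enzymes through dialysis, including phosphatases that could consume DXP and nucleotide-cleaving activities that could consume NADPH. Solvent treatment might weaken these in one portion only. That deserves a thought because fosmidomycin competes with DXP, so unequal substrate loss would move the IC50 even after normalization. However, the plasma is diluted tenfold, alkaline phosphatase works far below its optimum near neutral pH, and you are measuring initial product formation. At ordinary substrate concentrations, I'd expect too little depletion to matter.

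Lipases could also release fatty acids in the whole portion, and the restored lipids won't recreate native lipoproteins. Still, 10% plasma supplies roughly 60 micromolar albumin, which should buffer physiological amounts of fatty acid. There are no parasites here needing lipids for growth, and no membrane for the drug to cross. A modest general effect on DXR activity should divide out against your matched drug-free wells, as should differences in ion suppression.

That leaves magnesium and competing small ions. Heparin avoids the chelation you would get with EDTA or citrate, and dialyzing both portions against the same buffer should largely equalize phosphate and free metals while removing residual solvent. Fosmidomycin's slow onset of inhibition makes timing affect the absolute IC50, but that applies equally to both matrices.

I'm fairly confident delipidation will leave the IC50 essentially unchanged, within normal assay scatter. Go ahead with one narrow series for the follow-up plates, centred on the value from the first curves.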